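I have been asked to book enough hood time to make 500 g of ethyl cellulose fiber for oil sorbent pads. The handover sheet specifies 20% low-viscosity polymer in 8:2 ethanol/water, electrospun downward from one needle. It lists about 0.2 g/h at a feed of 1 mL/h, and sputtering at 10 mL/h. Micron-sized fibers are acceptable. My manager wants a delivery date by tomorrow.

A hasty estimate of 2,500 hours could be a hundred times too long. This solution spins badly at intermediate feeds, then can recover at 100–150 mL/h, where the cone withdraws into the needle. I should expect porous, bead-free microfibers there, more uniform than our current ones, rather than wet splatter. I will run 30, 60, 100, and 150 mL/h in the hood, vacuum-dry and weigh ten-minute collections, and check them by electron microscopy. Roughly 25 g/h would mean twenty spinning hours, but I will confirm that on our rig before promising a date.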